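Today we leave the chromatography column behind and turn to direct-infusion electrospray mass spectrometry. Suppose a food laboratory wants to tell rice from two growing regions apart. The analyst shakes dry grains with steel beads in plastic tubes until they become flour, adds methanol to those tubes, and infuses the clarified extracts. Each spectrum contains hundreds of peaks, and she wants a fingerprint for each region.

A fingerprint taken straight from these spectra could count plastic as rice and miss real compounds. Steel scratches even good tubes, methanol extracts contaminants from the scratches, and everything competes for charge in the spray. Subtracting a blank cannot revive a signal that lost that competition.

She should pour the dry flour, minus beads, into a clean, tared tube, weigh it, and then add solvent. Dividing intensities by that weight accounts for flour left behind. The gain is poorly documented, so she should compare milled blanks with and without the transfer.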